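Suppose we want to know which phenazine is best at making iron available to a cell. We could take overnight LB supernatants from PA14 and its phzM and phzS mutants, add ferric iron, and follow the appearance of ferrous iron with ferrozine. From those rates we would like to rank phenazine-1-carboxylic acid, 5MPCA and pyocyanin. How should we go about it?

A quick reading could put 5MPCA at the bottom of the ranking when it was barely in the tube. On the pathway diagram, removing PhzS ought to make its substrate pile up. But for at least one strain of P. aeruginosa, overnight LB supernatant from phzS mutants holds no substantial 5MPCA, just like the parent's. A slow rate from such a sample tells you nothing about that molecule.

So where do we get it? We start with E. coli that expresses phzA-G, phzM and a phzS frameshifted late in the gene, because that strain makes it. We grow it overnight in LB at 30 °C under selection, filter it, and prepare empty-vector filtrate to measure background iron reduction.

Now, different groups have had different outcomes, so we put both candidate sources through LC-MS and look at m/z 239.0815. A mutant with abundant 5MPCA is usable, paired with the phzM mutant. Otherwise we take the confirmed E. coli filtrate. Since it is a mixture of unknown concentration, we will report its rate above background and leave 5MPCA out of any per-molecule ranking.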